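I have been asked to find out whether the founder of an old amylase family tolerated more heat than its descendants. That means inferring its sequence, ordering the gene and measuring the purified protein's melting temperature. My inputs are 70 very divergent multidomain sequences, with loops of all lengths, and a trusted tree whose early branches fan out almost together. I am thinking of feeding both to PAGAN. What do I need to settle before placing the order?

A rushed order could have me measuring the stability of reconstruction errors and calling it ancient biology. In simulated divergent, gap-rich, star-like families, the correct guide tree degrades near-root ancestors from PAGAN and Clustal Omega, though it improves PRANK's. MAFFT L-INS-i and E-INS-i do best there, and still miss about a fifth of positions. My working assumption is that real amylases follow that ranking. Any PAGAN run for this founder should therefore go without my tree. Since I have several domains, I will align with E-INS-i, reconstruct on my tree and order that sequence.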